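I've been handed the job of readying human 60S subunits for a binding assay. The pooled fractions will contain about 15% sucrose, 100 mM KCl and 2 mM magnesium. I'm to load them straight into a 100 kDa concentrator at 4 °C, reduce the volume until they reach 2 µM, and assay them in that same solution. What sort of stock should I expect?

Leakage through the filter is no concern, since the subunit is roughly thirty times the cutoff. Still, I'll be crowding a fragile complex against a surface, where it may suffer if a protective solute has been withdrawn. Free 60S subunits washed clear of sucrose for cryo-EM can aggregate or become disordered at their edges, possibly in just this way.

Does anything here withdraw it? Sucrose passes through the membrane along with water, so its concentration around the subunits stays near 15%. It would fall only if I topped up with plain buffer, and there is no such step. I expect a usable stock, with ordinary handling losses, and I'll spin it as instructed.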